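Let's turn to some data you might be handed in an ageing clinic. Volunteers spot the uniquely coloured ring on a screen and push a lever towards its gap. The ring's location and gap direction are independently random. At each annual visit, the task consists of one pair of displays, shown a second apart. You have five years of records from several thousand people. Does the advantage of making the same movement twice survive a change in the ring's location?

When would looking just one trial back mislead us? It can happen in a continuous run, where older responses may speed you up at other locations even though the latest one does not. But look at this schedule. Anything before the pair happened a year ago, far beyond the reach of this short-lived priming.

So we do the familiar thing. Take second-display times from correct pairs, and fit movement repetition, location repetition and their interaction, allowing for repeated measurements of volunteers. Then read off the changed-location benefit and its confidence interval.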